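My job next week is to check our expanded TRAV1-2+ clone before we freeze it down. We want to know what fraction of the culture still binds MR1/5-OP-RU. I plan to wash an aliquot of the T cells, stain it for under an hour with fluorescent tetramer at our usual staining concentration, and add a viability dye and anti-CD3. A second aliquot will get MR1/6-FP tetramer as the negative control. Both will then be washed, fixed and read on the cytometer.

I should use the 6-FP tube as an ordinary negative control and keep the protocol as it is. Soluble tetramer did make me pause, because MR1/6-FP provokes IFN-γ from MR1-restricted T cells when dendritic cells receive a lot of it. Support for that goes no further than a qualitative result with one clone, but it would be enough to make me run a dilution series before an overnight coculture.

Here, though, I am measuring binding to washed T cells over a short stain. I add no dendritic cells, and I never measure cytokine. A coculture titration would tell me nothing about where to put a fluorescence gate.

What I need is routine. The two tetramers should carry the same fluorophore and be used at the same concentration, for the same time and at the same temperature. I will gate on live, single CD3+ cells, set the tetramer boundary with the 6-FP tube, and report the percentage above that boundary in the 5-OP-RU tube.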